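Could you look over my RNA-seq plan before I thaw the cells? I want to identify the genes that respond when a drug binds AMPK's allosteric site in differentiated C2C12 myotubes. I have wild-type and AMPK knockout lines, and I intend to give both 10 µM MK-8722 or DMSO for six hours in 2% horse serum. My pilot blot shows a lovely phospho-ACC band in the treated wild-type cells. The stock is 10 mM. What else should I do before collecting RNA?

Titrate the drug first, and sequence at the lowest dose that strongly phosphorylates AMPK's substrates while leaving AMPK Thr172 phosphorylation near baseline. That will probably be about 1 µM or less.

At 10 µM, MK-8722 can impair respiration, raising AMP and activating AMPK indirectly. Your gene list would then include responses to energy stress. Both routes need AMPK and phosphorylate ACC, so neither your knockout nor your pilot band can separate them.

1. Treat myotubes with 0.1, 0.3, 1, 3 and 10 µM for six hours in your horse serum medium. Include matched DMSO, plus phenformin to show what energy stress looks like.
2. Blot for phospho-ACC, phospho-raptor and phospho-Thr172. Choose the first dose with strong substrate bands and little change in Thr172. Be wary wherever Thr172 climbs while ACC gains little, because AMP can drive about half of the Thr172 response at just a few micromolar.
3. If you cannot titrate, use 1 µM. Dilute your stock tenfold in DMSO and then 1:1,000 into medium, giving 0.1% DMSO. Do not go tenfold higher to cover serum binding you have not measured.
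4. If Thr172 rises at the dose you need, find out why, since the drug can also shield that site from phosphatases. Compare cells expressing wild-type γ1 with cells expressing AMP-insensitive γ1 R299G. Direct effects should survive in the mutant, while AMP-driven effects shrink.
5. If those cells are unavailable, measure oxygen consumption or adenylate energy charge, (ATP + 0.5 × ADP)/(ATP + ADP + AMP). Active AMPK can buffer ATP and conceal mild stress, and good viability does not show that mitochondria are healthy.

These dose guides rest on short exposures in a few cell types and have not been established for transcription. Serum, differentiation and six hours of treatment could move the window, so let your own titration decide.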